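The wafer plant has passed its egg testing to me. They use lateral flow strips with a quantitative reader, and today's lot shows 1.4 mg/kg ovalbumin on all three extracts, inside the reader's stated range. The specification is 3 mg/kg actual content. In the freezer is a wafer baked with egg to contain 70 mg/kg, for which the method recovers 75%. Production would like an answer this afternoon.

I could write down 1.4/0.75 = 1.9, but that freezer wafer is over twenty times the limit. With ELISA, the fraction of baked egg recovered can roughly halve at trace levels. The evidence is slight, and I don't know how these strips behave, but they also measure extracted protein with antibodies. Three matching readings only show precision, and the reader's range says nothing about our bake. If recovery is under 1.4/3, about 47%, this lot fails. It stays on hold.

I need wafers with egg premix added before baking, at 0, 1.5, 3, 6 and 15 mg/kg of finished weight. I'll run several extracts of each beside the lot and calculate reading over true content. If that ratio changes with level, I'll interpolate linearly between the two references reading just above and below my sample, and won't extend the line below the lowest. A second, independently made 3 mg/kg wafer will check the curve. The lot goes out only if it reads lower than that wafer by more than the measurement uncertainty.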